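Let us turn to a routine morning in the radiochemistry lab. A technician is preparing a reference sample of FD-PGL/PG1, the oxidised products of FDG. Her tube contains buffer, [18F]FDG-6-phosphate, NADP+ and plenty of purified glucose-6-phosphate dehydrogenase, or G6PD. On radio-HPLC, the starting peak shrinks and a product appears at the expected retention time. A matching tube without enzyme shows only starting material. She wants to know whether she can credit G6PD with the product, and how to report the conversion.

She can credit it, and the ordinary calculation will do.

Think about when such an assignment becomes unsafe. Someone treats whole cells with DHEA or G6PDi-1, having tested the drug only against glucose-6-phosphate, and expects the tracer to follow suit. Those drugs can push FD-PGL/PG1 and uptake upwards, although silencing G6PD pushes the product down. The findings are few and not uniform across labs, so in your own cells you would check with the fluorinated substrate and silence G6PD and hexose-6-phosphate dehydrogenase in turn.

Now look at what is in her tube. There is one enzyme, it is acting on the fluorinated substrate itself, and leaving it out abolishes the product. None of her reasoning depends on a drug, and there is no second enzyme to exclude.

So she integrates the decay-corrected trace, counting peaks at least five times background. She pools lactone and acid, because the lactone hydrolyses by itself. She divides their area by the total peak area and multiplies by 100. That is her percentage conversion by G6PD.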